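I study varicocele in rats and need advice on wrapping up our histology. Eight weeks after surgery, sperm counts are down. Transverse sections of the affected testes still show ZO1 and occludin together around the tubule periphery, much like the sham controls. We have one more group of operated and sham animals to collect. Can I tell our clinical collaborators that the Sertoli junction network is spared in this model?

Calling the network spared could pass off a severe defect as normal. In rats, as in mice, Sertoli junctions form a net parallel to the tubule wall. Slicing across it yields peripheral spots whether the net is whole or torn, and the remnants can retain both proteins.

Judge continuity from the surface of unsectioned tubules. Tease them from fresh testes, clear the interstitium briefly with collagenase, fix lightly, permeabilize, block and stain for ZO1. Mount them whole and acquire confocal stacks through the junctions nearest the coverslip. Project those planes only, since the opposite wall could appear to close gaps. Compare joined cell outlines with disconnected fragments across several regions per rat to allow for stage differences.

The mouse fixation, 1% paraformaldehyde in PBS with 2 mM CaCl₂ for 5 hours at 4°C, is only a starting point for rats. Check that sham tubules handled alongside give a connected net. Record germ cell loss too, as it may alter the pattern. Meanwhile, tell your collaborators that both proteins remain basal.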